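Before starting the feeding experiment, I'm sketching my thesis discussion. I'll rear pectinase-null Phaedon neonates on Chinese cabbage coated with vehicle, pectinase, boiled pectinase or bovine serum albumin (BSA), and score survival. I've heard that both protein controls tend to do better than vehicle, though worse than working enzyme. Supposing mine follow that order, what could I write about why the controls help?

Survival counts like these come from larvae that swallow the enzyme, so they receive a dose of protein along with any activity it has. In this system the protein alone gives a partial rescue. I can say firmly that this part needs no pectinase activity, because BSA gives it too. Incomplete boiling could not explain a BSA rescue. I can also say that catalysis matters if active enzyme beats both controls at equal mass.

What the protein does is less settled. It might nourish the larvae directly, or it might prompt them to eat more leaf, and survival counts cannot separate those ideas. I'll therefore measure leaf area eaten daily in the vehicle and BSA cages and divide by the number alive. Otherwise, cages with more survivors would look hungrier just by having more mouths. Better survival at equal intake would favor nutrition.

If the expected order holds, I'll write: "Inactive protein partly restored survival independently of pectinase activity, possibly by supplying nutrients or stimulating feeding." I'll report active minus boiled as the catalytic benefit.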